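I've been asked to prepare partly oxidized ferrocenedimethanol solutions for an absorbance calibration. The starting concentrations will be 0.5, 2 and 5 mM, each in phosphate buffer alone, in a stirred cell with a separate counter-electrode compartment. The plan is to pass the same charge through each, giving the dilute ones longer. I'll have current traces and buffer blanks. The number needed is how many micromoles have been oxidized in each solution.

Less mediator, longer time and equal charge would worry me if I were crosslinking thiolated PEG around live *E. coli*. There, dilute mixtures pass current while trapping far fewer cells than 5 mM does, and I'd have to judge by the rinsed gel.

But these vessels hold only mediator and buffer. Nothing has to gel or be captured, and the quantity requested is the very thing the electrode reaction counts. Faraday's law applies at all three concentrations.

For each run I'll integrate the current, then subtract the charge from a blank held at the same potential for the same duration. The longer runs need correspondingly longer blanks. Ferrocenedimethanol loses one electron per molecule, so moles oxidized = (sample charge − blank charge)/F, with F = 96,485 C/mol. One micromole therefore takes about 96.5 mC. The target has to be below the amount present in the most dilute solution.

I have no reason to raise any concentration. I'll follow the plan and report the amounts from background-corrected charge.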